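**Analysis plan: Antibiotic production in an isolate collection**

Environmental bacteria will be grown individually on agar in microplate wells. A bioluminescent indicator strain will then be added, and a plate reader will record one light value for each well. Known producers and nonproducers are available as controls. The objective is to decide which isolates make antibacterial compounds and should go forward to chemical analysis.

The conventional choice would be an agar overlay scored by percent inhibition. However, an overlay can leave luminous survivors around the wall, apparently because hydrophobic antibiotics diffuse poorly. Uninhibited wells are roughly 1,000 to 100,000 times brighter than background, so a thin rim can make a strong producer look negative. We will therefore deliver the indicator in broth, even though it may give less light. Because nonproducers alter brightness unpredictably, partial inhibition will not count.

**Preparation.** Isolates will grow on 100 µL of agar in black plates for seven days at 30°C under high humidity. We will prepare triplicates and an indicator-free replica for recovery. An overnight indicator culture will be diluted 1:100 in LB, grown at 37°C to OD600 0.4, adjusted to 5 × 10^7 CFU/mL and diluted 1:100 in nutrient broth. Each test well will receive 100 µL.

**Measurement.** Plates will include indicator-only wells, indicator-free blanks, nonproducers and a hydrophobic-antibiotic producer. They will be held humidified at 30°C and read at 24 and 48 hours.

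**Classification.** A hit must read at or below the blank mean plus four blank standard deviations. We will not relax this limit, since doing so mainly admits fast-growing competitors. Inconsistent, borderline calls will be marked uncertain.

**Quality.** We will calculate Z′ = 1 − 3(indicator SD + blank SD)/(indicator mean − blank mean), aiming above 0.5, and image one plate for rims. The approach has had little validation across indicators and laboratories, so our known strains must classify correctly first.

**Interpretation.** Hits will be checked for inhibition zones. Those without zones will have extracts tested in broth to help distinguish competition from poor diffusion. We will also check agar pH, since values near 3 can extinguish the light. Results will be reported as yes or no, acknowledging that weak producers will be missed and that darkness establishes neither potency nor killing.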